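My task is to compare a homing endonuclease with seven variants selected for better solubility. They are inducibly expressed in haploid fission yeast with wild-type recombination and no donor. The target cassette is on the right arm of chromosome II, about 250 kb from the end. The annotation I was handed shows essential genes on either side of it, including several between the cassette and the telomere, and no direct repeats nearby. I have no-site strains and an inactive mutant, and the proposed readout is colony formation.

Colony counts report cutting only when a cut cell usually cannot go on to form a colony. That depends on what the cell would have to lose to get rid of the break.

The assay can fail when everything from the target to the telomere is dispensable. The tip is discarded, degradation moves inward to a repeat, and recombination with a copy at another end caps the chromosome. Almost all cells may then survive efficient cutting, even when the sequence at the cut is unique.

My cassette is toward an end, but several essential genes lie distal to it. A haploid that discarded that fragment would die whether or not it gained a new telomere. Essential genes also lie inward, and there are no flanking direct repeats to offer an easy deletion. I can keep this site and run the ordinary killing assay.

1. I'll pilot the parent enzyme and the inactive mutant, sampling during the first hours for qPCR across the target, normalized to an uncut locus. I'll plate the same cultures to confirm that cutting comes with killing.
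2. I'll grow each variant and its no-site partner under matched conditions, then plate dilutions with and without inducer, using independent cultures as replicates.
3. I'll convert counts to colony-forming units per milliliter and divide the induced value by the uninduced value.
4. I'll divide that ratio by the no-site ratio for the same variant, so that general toxicity is not counted as cutting at my target.
5. I'll rank the variants with the lowest normalized survival as most active.
6. If the best ones all leave almost no colonies, I'll weaken induction or use a short pulse followed by noninducing plates. A fast enzyme can cut most sites in under an hour.

The report will give normalized survival for each variant beside that of the parent.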